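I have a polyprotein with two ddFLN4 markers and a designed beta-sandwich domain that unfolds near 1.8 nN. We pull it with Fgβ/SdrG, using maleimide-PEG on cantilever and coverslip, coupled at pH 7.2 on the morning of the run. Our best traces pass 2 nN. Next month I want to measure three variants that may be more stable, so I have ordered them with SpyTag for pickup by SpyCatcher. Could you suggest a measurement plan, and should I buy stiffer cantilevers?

Keep your cantilevers. The switch will probably lower your maximum force, possibly below what even the parent domain needs to unfold.

Fresh maleimide-thiol adducts have a closed succinimide ring and are relatively weak. Tension promotes hydrolysis to a stronger, open form. Because SdrG lets go, its tip anchor can be stretched many times, and your best traces probably come from anchors strengthened this way. A SpyCatcher tether goes to failure on its first pull, with little time to hydrolyze. This explanation is inferred from limited evidence, so build in checks.

1. Write out every link from cantilever to coverslip, marking each adduct as fresh, hydrolyzed or previously stretched. Yours will be fresh at both ends, and either end can limit the tether.

2. Run a SpyTag pilot with your present deflection range. There is no dependable figure for how far below 2 nN you will land.

3. Make Fgβ versions of the variants. This matters most, since you need the highest forces. If covalent pickup is essential, consider another chemistry at both ends, mildly alkaline hydrolysis after conjugation, or pre-stretching below rupture. Each needs validation, and alkali may destabilize your proteins.

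4. Keep only single tethers showing both ddFLN4 fingerprints. Calculate loading rate as retraction speed times the slope of force against piezo displacement just before rupture. Compare medians and upper percentiles at matched rates, because the maximum rises as you collect more curves.

5. Pull one SpyTag construct on both untreated and pre-hydrolyzed anchors. A gain after treatment points to the closed ring. No gain suggests incomplete hydrolysis or a different weak link.

6. If a variant stays folded, claim stability only up to the force its tethers reached. Tethers that break below 1.8 nN cannot show that it is stronger than the parent.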